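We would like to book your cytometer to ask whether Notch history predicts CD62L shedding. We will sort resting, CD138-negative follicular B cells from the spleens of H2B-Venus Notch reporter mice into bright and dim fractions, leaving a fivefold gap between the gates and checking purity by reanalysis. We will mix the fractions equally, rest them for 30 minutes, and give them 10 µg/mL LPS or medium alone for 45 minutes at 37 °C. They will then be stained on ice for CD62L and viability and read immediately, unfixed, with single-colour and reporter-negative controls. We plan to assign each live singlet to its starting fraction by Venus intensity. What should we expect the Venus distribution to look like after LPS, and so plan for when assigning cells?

Your assignment depends on whether a cell can change its Venus signal enough to cross a fivefold gap in the 75 minutes of rest and stimulation. Because Venus is fused to histone H2B, it sits in chromatin and is lost mainly through division and slow turnover. Resting B cells take a day or more to divide after LPS, so your bright cells have no time to dilute it.

Could the dim cells catch up? Even if LPS switched on the reporter immediately, they would have to transcribe, translate and mature several times their existing stock of Venus in 45 minutes. That is very unlikely. The growth and increased autofluorescence of activated B cells also take hours, and your CD138 gate has removed the plasma cells and plasmablasts that might behave differently.

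That leaves the measurement itself. Venus is somewhat sensitive to acid, but live cells hold their pH far too closely for a fivefold change, and you are using no fixative that could damage the fluorophore. Dying cells may lose signal, and a bright cell stuck to a dim one would read as bright, but your viability and singlet gates deal with those. Shedding will change the CD62L signal considerably, so spillover could shift apparent Venus intensity, but your single-colour controls let you compensate for that. The shedding itself is a cleavage at the cell surface and leaves a nuclear protein untouched.

You should therefore expect two well-separated populations after LPS, in essentially the same positions and proportions as in medium alone. Each will be a little broader than its sort gate, as you will already see on reanalysis, because no cell measures exactly the same twice. I am confident that this will misassign very few cells, and your medium sample would reveal an unexpected LPS shift without any extra work. I see no need for a tracking dye or separate tubes. Book the session as planned, put one boundary in the valley, and apply it to both conditions.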